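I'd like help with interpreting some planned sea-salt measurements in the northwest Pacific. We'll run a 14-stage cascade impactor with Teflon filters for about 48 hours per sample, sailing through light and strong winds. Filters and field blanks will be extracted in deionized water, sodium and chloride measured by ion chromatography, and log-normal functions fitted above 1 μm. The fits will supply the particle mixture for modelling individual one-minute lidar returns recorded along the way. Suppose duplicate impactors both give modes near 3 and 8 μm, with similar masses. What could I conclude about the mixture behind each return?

Consider a salt droplet arriving during a windy hour. It lands on its stage and stays there while the ship moves into calmer air, rain or a different air mass. Droplets arriving a day later join the same deposit, and extraction erases any record of when each came. Your sample thus merges about 2,880 lidar minutes, weighted towards the saltiest periods.

That matters because the two sizes live differently. As a rough estimate, an 8 μm particle settles seven times faster than a 3 μm one, so it follows recent local wind more closely, while the smaller one can persist from far upwind. The modes may well coexist, but a steady mixture and alternating populations could leave identical deposits. Both impactors sample the same history, so their agreement cannot separate these cases. Even without complete alternation, severalfold changes in the ratio are plausible across light and strong winds. At equal mass, the smaller mode supplies roughly 73% of the geometric cross-section, whereas ratios of 3:1 and 1:3 give about 89% and 47%.

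The droplet also swells and shrinks with humidity within seconds. It may be larger in the beam aloft than at the inlet, and its stage records only its aerodynamic size at collection. Ordinary humidity changes are unlikely to create peaks 2.7-fold apart, but a 30% change in diameter alters cross-section by about 70%, which matters for your model.

You could conclude that the 48-hour average sea-salt mass distribution at the inlet has two similar modes. You could not conclude that any one return came from that mixture, or even that both modes were present in that minute. Run an aerodynamic or optical particle sizer at one-minute resolution, correct for humidity and height, and use the impactors to check its integrated mass and composition. Otherwise, compare the fits only with near-surface lidar data averaged over the same sampling period.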